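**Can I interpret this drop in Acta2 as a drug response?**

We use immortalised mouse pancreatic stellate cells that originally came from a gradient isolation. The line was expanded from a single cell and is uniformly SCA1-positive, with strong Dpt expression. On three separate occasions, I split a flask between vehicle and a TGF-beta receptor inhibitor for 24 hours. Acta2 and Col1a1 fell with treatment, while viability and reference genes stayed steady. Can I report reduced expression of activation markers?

Bulk qPCR values arise from the pooled RNA of every cell in a well, so they can reflect both expression within cells and the mix of cell types. The mix matters in primary mouse stellate preparations, where mesothelium can come through the gradient and pass retinoid and FABP4 checks. Those cultures need testing for Msln, Upk1b and GPM6A, followed by SCA1 selection if mesothelium is appreciable.

Your line, however, descends from one cell, and its SCA1 and Dpt expression identifies it as a fibroblast clone. Any mesothelial cells in the original isolate were left behind at cloning. There is no co-purified population to explain your result, and sorting would serve no purpose.

Use the ordinary analysis. Subtract the reference Ct from the target Ct to obtain ΔCt, then subtract the matched vehicle ΔCt to obtain ΔΔCt. With amplification efficiencies near 100%, fold change is 2^(−ΔΔCt). Run statistics on the paired ΔCt values from your independent experiments, and report that the inhibitor lowers activation markers in this line.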